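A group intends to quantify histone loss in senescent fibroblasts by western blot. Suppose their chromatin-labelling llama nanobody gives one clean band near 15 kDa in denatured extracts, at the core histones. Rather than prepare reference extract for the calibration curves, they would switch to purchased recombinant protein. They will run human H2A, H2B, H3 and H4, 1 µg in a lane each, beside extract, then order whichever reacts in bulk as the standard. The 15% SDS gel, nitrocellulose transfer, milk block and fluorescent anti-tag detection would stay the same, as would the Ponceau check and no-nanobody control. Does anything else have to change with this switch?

A single band near 15 kDa locates the signal among the core histones, but it does not show that one polypeptide is responsible. H2A and H2B run very close together on a 15% gel, with H3 nearby, so that patch of membrane holds several histones at once. The purchased proteins, each in its own lane, would lose that company.

This could matter for a nanobody that labels chromatin. Nanobodies often recognise folded surfaces, and a prominent exposed surface on the nucleosome is the acidic patch formed jointly by H2A and H2B. Denaturing the extract seems to exclude such an epitope, but SDS is largely removed during transfer and washing, and overlapping histones may refold and pair on the membrane. The extract could then give a clean band while all four individual lanes stay blank. That is a risk rather than an established mechanism, but the proposed screen cannot distinguish it from a requirement for a modification missing from recombinant protein.

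Too little protein is an unlikely explanation for failure at 1 µg, and Ponceau will reveal poor transfer. The no-nanobody control covers binding by the detection reagent, while the milk and membrane already work with extract. None of these supplies a missing partner, so there is no reason to alter them.

I would add a lane containing equimolar H2A and H2B together, and one containing all four histones, to the same trial gel before ordering. If a single histone reacts as well as the mixtures, buy that one. If only a mixture reacts, it becomes the candidate standard, and if only extract reacts, keep the reference extract.

Before buying in bulk, they should also compare a dilution series of the candidate with one of extract, because a signal that depends on pairing may fall disproportionately as loading drops and exaggerate histone loss. If the curves are parallel over the working range, they can switch. Otherwise they should stay with extract for calibration.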